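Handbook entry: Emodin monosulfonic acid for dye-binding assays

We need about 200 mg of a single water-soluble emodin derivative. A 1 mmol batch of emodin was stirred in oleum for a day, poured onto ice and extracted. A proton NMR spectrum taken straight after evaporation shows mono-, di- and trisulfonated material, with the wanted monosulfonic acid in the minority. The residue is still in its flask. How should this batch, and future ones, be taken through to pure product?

Let the crude mixture converge before purifying it. Sulfonation is reversible, and once out of oleum, di- and trisulfonated emodin lose their extra groups. Immediate chromatography would discard material that is about to become product, and weaker oleum is unnecessary.

1. Stir emodin in oleum, about 8 mL per mmol, for 24 hours at room temperature. Pour cautiously onto ice, extract with ethyl acetate, dry and evaporate. This removes the excess sulfur trioxide that sustains polysulfonation.
2. Record a spectrum immediately with an internal standard, noting the time since the quench. The ratio describes only that moment.
3. **Stir the whole crude in acetonitrile/hexane at room temperature for about three hours.** This step supplies the selectivity. Expect essentially one monosulfonic acid, with no persistent disulfonated isomer. Activation and crowding suggest which group leaves first, but cannot tell you where the loss stops. Do not neutralize or rigorously dry beforehand, because residual acid and water may drive the change.
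4. At one and three hours, sample both liquid layers and any solid, so that partitioning is not mistaken for conversion. Calculate mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count.
5. Check against the standard that the product actually grows. Watch for emodin itself, which would mean desulfonation has gone too far.
6. Once the polysulfonated signals have gone, purify on silica with 10:1 ethyl acetate/ethanol. Plan on roughly three quarters of the theoretical yield.
7. Confirm three aromatic protons and [M−H]⁻ at m/z 349.00. Locate the group by two-dimensional NMR, since directing effects do not prove its position.

The evidence covers only emodin, and the roles of solvent, acid and water have not been separated. For another hydroxyl-rich arene, let a time course set the endpoint.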